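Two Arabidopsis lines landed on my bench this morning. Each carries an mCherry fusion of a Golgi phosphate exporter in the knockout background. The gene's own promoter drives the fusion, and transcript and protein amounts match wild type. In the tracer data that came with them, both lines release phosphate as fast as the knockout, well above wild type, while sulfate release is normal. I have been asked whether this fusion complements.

Could a working fusion give this much release? That happens with strong overexpression, when some transporter probably reaches the plasma membrane and lets phosphate out directly. These lines make wild-type amounts from the native promoter, so there is no surplus to blame, and I can read the comparison as it stands.

I will divide medium counts by medium plus tissue counts and plot both lines beside the controls. Two independent lines retain the knockout's defect, so I will report that the fusion fails to complement and suggest moving the tag.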